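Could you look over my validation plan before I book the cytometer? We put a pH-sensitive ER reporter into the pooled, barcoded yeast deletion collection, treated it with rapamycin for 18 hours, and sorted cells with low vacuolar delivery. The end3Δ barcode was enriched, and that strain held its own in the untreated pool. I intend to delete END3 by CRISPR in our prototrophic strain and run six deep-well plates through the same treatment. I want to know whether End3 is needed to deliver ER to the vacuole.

Hold off on the plates, because fresh end3Δ cells die extensively during that long in rapamycin. This mutant ought to compete poorly, so your pooled copy probably acquired a suppressor that CRISPR will not recreate. Death disrupts pH gradients, and gating would leave you an unrepresentative set of survivors.

First, spot the collection isolate, its parent and your edited clones at 25°C and 37°C. If only the edited clones fail when warm, plan from their behavior, although this is only indirect evidence of suppression. Stain a small pilot for dead cells at three and 18 hours.

Start building a strain with auxin-inducible degrons on both End3 and Pan1 now. Pretreat it for 90 minutes with 250 µM auxin, check depletion by blot, and add rapamycin to 200 ng/mL. Even depleted cells may die overnight, so book a microscope and count the share of Atg11 puncta coinciding with Atg40 at zero and three hours. Run vehicle and auxin-treated untagged controls, which should rise about threefold.

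That tests an early step. Save overnight cytometry for a milder mutant such as myo5Δ, and check bulk autophagy with GFP-Atg8.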